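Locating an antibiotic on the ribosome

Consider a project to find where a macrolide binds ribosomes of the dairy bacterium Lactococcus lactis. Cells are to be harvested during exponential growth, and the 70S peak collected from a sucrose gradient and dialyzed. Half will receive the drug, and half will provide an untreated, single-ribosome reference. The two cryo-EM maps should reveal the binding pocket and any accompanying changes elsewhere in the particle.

Before dividing such a preparation, find out what it looks like on a grid. The label "70S" describes a position in a gradient and does not ensure that the imaged particles will be monomers. L. lactis carries the long form of hibernation promoting factor (HPF), which links ribosomes into 100S dimers. These are plentiful on grids of the dialyzed 70S fraction from growing cells, in one strain at any rate.

Their origin is unsettled. They might spill over from a neighboring gradient peak, or single ribosomes bearing HPF might find partners after the spin. The practical consequence is the same in either case. The drug pocket may still be visible, but the reference would be a mixture, and features of paired ribosomes could confuse the interpretation of changes elsewhere.

To assess the sample, freeze a test grid once dialysis is complete. Select regions where particles lie well apart, and count a few hundred ribosomes. Record a dimer only where two ribosomes meet through their 30S subunits, since proximity alone means little. Then calculate 2D class averages with a box that holds both partners, and confirm the contact.

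When dimers are uncommon, treat the batch as monomers and state the background with the maps. When they are common, it is unsuitable as a dimer-free reference. A strain with HPF deleted, or with its C-terminal domain removed, is the first alternative to explore, and its ribosomes should undergo the same inspection. The original batch can be retained as a source of particles if a dimer structure is also wanted.

The check is sensible in other bacteria with long HPF as well. It is not known whether the problem extends to organisms such as Escherichia coli, which dimerize through ribosome modulation factor.

For the macrolide project, inspect the batch first, and split it into treated and untreated halves only once dimers have proved rare.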